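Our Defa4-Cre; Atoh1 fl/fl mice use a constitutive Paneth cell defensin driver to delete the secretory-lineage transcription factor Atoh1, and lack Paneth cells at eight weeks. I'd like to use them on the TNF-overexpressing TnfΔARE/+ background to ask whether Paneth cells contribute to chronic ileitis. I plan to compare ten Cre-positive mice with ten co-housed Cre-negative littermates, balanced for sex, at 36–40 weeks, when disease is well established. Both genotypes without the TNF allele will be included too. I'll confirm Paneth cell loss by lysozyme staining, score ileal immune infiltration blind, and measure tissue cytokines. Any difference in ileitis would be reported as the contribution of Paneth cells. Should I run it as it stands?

Co-housed littermates deal with most microbiota and background differences, and the groups without the TNF allele will show whether the deletion alone causes inflammation. Paneth cells could return by 40 weeks, but your lysozyme staining would catch that.

What about the deletion staying in Paneth cells, though? That depends on the cells that express Cre never giving rise to anything else. In a healthy crypt that is reasonable, but injury and inflammation can push committed Paneth-lineage cells back into a stem cell state, and removing Atoh1 takes away the very factor that holds them to a secretory fate. Your Cre keeps acting on new cells through months of ileitis. If one of them becomes a stem cell and takes over its crypt, all its descendants inherit the deletion, and that crypt stops making goblet and enteroendocrine cells too.

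Would you notice? Lysozyme would be absent either way. The eight-week phenotype comes before most of that exposure, and the mice without the TNF allele lack the inflammatory trigger, so they could look perfectly specific. Meanwhile, patchy goblet cell loss could weaken the mucus barrier and change both infiltration and cytokines, in exactly the group you care about. I can't say how extensive it would be, but it could produce a difference that you would wrongly credit to Paneth cells.

So I wouldn't run it quite as it stands. Keep the cohorts, but add Muc2 and chromogranin A staining of ileal Swiss rolls from all four groups at the endpoint. Look for whole crypt-villus units lacking both, since inflammation alone can deplete mucin. If those lineages are preserved relative to the inflamed Cre-negative mice, the Paneth cell interpretation is defensible. If such patches are common, report the result as the effect of broader secretory cell loss.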